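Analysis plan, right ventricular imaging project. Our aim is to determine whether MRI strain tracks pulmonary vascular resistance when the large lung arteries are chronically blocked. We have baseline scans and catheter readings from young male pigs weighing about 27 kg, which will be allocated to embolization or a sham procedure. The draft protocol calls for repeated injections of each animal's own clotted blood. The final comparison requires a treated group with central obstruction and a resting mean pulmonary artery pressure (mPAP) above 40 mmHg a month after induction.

The strain analysis depends on a lasting pressure load, so induction will be changed to long silk strands alone. Autologous clot dissolves, and microspheres settle peripherally, usually giving mild disease even with short silk added. A weak strain association could then simply reflect inadequate loading. Long strands persist as fibrin-coated plugs in the main and lobar arteries without clot, beads or drugs.

1. For each session, we will cut 30 sterile size 0 silk strands to 15 cm, anticipating use of 15–30.
2. Anesthetized pigs will be ventilated on room air at normocapnia to keep vascular tone comparable.
3. A long 6 Fr sheath will be placed in one pulmonary artery, with a Y-connector replacing its valve to admit a thin pressure catheter.
4. Each strand will be flushed in separately and forcefully from a 10 mL saline syringe.
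5. Sessions will be weekly: left, right, left. Right-sided delivery will be beyond the cranial lobe branch.
6. Injection will end when mPAP exceeds 40, 45 and 50 mmHg, respectively, or earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete angiographic occlusion.
7. Four weeks after session three, we will repeat imaging and catheterization, expecting mPAP near 50 mmHg. Because wedge readings may mislead, resistance will be (mPAP − left ventricular end-diastolic pressure) / cardiac output.
8. Angiography and necropsy will verify proximal plugs, and the spared lobe will be examined for arteriolar medial thickening. We will then regress strain on resistance, accounting for group.

Enrollment will allow for deaths from acute right ventricular failure, all of which will be reported. Supporting evidence is limited, so we will verify pressure and plug position in our first animals. Conclusions will apply to a compensated ventricle, with the caveat that silk provokes foreign-body inflammation and only approximates organized thrombus.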